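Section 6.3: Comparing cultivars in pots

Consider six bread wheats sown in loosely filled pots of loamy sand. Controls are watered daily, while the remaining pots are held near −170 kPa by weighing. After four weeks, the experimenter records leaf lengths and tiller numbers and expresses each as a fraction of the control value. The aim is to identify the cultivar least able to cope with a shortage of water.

Naming the most stunted cultivar would blame water for what may be mainly root impedance. Such soil, although loose, can harden from roughly 0.3 to 1 MPa by −200 kPa, and 0.75 MPa alone shortens leaves and removes a quarter to a half of tillers.

Measure penetrometer resistance in both treatments. Then grow the cultivars in amply watered sand, with and without a surface load giving 0.75 MPa. Similar stressed-to-control leaf length ratios and rankings in both systems implicate impedance, though indirectly. Without these checks, report sensitivity to soil drying and state that sensitivity to water shortage remains unproven.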